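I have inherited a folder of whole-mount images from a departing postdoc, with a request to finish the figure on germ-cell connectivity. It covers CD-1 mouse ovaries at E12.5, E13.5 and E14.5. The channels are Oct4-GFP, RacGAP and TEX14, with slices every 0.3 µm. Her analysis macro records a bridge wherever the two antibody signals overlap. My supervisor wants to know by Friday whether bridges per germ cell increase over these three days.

The overlap rule looks rigorous, but I need to think about what it rejects. Practically every TEX14 bridge also has RacGAP, so the macro amounts to a TEX14 count. Bridges gain that protein over time, and I should expect only about half to have it at E12.5, against some 90% two days later. I could draw a convincing upward curve from maturation alone.

I will therefore recount with TEX14 turned off, accepting RacGAP rings and edge-on bars that connect two GFP-positive cells. I must step through the slices to reject midbody remnants and other misplaced signal. That gives me B, and the germ cells in the same volume give me N. Only then will I turn TEX14 on and tally the labeled bridges, T, including patchy ones.

The figure needs two panels, with B/N for abundance and T/B for maturation, and one point per ovary. My expected percentages are not firmly established, so the second panel will check them. If only T/B climbs, I will report that bridges mature without becoming more numerous per cell.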